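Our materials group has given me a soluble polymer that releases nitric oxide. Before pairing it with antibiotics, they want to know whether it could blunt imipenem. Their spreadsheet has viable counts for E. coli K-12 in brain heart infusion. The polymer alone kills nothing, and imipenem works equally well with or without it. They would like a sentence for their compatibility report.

First I must retest that same polymer dose in minimal medium with 0.4% glucose, beside the infusion. Richly fed E. coli apparently keeps enough proton motive force under NO for imipenem to go on killing, so their assay could hide substantial protection. In each medium I will include CCCP, near 50 µM and harmless alone, as my positive control for protection. I will also compare DiSC3(5) fluorescence after 15 minutes with untreated and depolarized cells, since a rise means lost membrane potential. Whatever sentence I send back will name the medium.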